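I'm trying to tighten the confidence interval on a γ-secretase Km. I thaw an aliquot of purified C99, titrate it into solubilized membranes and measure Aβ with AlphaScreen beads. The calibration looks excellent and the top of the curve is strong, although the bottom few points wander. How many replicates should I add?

Adding replicates is the natural first move, but it cannot remove bias. Frozen C99, particularly after a week at −80°C, can distort low-substrate signals while sparing the plateau, probably through aggregation that synthetic calibrators do not reproduce.

Rerun the curve with C99 used immediately after purification. Because this advice rests on one laboratory's experience, check your own samples by serially diluting the low-substrate reactions. Multiply each calculated concentration by its dilution factor, and fit only if the answers agree within replicate error. If no range agrees, start again with fresh protein.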